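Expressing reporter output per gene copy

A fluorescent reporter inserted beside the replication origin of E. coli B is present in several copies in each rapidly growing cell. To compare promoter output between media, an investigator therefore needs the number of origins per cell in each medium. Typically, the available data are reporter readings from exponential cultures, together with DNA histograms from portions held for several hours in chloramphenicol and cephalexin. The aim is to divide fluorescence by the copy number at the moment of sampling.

In a drug runout, existing forks finish while initiation and division are blocked. Final chromosome number equals the starting origin number only if both blocks act promptly, which makes the choice of drug critical.

Chloramphenicol arrests translation almost at once, but initiation carries on for longer than it does in rifampicin. A likely, unproven reason is that transcription near the origin helps it fire. Cells near initiation thus pass from two origins to four, or four to eight, and still yield sharp peaks. Longer incubation cannot undo this. The count may be about a quarter too high, making output per copy too low.

The following procedure gives a reportable count.

1. Add rifampicin (300 µg/ml) and cephalexin (36 µg/ml) together to exponential cells at the time of the reporter reading.
2. Incubate for about four hours. In an unfamiliar medium, sample until the histogram is stable.
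3. Fix the cells, stain their DNA, and look for discrete peaks by flow cytometry. If in doubt, confirm by qPCR that the origin-to-terminus ratio approaches one. These checks demonstrate completion only.
4. Compute mean origins as Σ n·f(n), where f(n) is the fraction of cells containing n chromosomes.
5. If chloramphenicol (200 µg/ml) must be used, divide one culture between the two drugs, each with cephalexin. Look for a shift into higher peaks, and estimate the excess from the ratio of the means.

Evidence for the size of the bias is thin and laboratories differ, so check it locally with step 5 instead of applying a fixed correction. Report existing data as chromosomes per cell after chloramphenicol runout, an upper bound provided division stopped and forks finished.

Rifampicin itself is not proven to act instantly, and it can fail when the initiator DnaA is hyperactive or strongly overproduced. In that case, use origin-to-terminus ratios from untreated cells, which describe replication but do not give origins per cell.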